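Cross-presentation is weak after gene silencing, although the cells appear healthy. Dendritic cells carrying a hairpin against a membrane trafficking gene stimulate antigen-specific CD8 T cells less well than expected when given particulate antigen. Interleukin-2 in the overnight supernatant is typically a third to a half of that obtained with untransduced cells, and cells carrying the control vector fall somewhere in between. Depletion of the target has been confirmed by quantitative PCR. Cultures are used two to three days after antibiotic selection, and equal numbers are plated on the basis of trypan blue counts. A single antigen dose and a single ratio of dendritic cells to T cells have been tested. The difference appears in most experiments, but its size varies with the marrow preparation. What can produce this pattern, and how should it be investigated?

The likeliest explanation is that transduction and selection are impairing the cells, with a possible gene-specific effect on top. The control vector already lowers the response, so the meaningful comparison is hairpin against a non-targeting control within each marrow preparation.

Trypan blue misses early apoptosis and says nothing about cell identity. Virus and selection can also mature the cells, reducing uptake, or shift the mixture of dendritic cells and macrophages, which would explain the variation between preparations. Match viral doses, use the lowest effective antibiotic concentration, remove dead cells and allow 48 hours without drug. Check annexin V, CD11c, MHC II, CD86 and surface class I, then plate equal numbers of live dendritic cells.

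The quickest discriminating experiment is to titrate particulate antigen alongside the minimal peptide, since a single dose can hide or exaggerate a difference. For OT-I cells, try four threefold antigen dilutions and SIINFEKL from 1 pM to 1 nM, at ratios of one dendritic cell to two and to ten T cells. A shifted peptide curve indicates a general stimulation defect. Matching peptide curves with a weaker particle response point to uptake or processing. Measure uptake with fluorescent particles, using a 4°C control and an outside stain to exclude bound ones.

If uptake is equal, a true trafficking defect and an off-target effect remain. Confirm protein depletion by western blot, repeat with two independent hairpins, and rescue with a resistant cDNA. Normal presentation of cytosolically expressed antigen would place the defect in cross-presentation, while a phagosomal degradation time course would help locate it. Use at least three marrow preparations, analysed as pairs.

If the control remains impaired, sort on a fluorescent marker instead of selecting, or electroporate Cas9 ribonucleoprotein into progenitors. Fixing the antigen-loaded cells briefly in 0.008% glutaraldehyde, quenching with glycine and reading out with B3Z cells also removes most of the influence of overnight survival and cytokine secretion.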